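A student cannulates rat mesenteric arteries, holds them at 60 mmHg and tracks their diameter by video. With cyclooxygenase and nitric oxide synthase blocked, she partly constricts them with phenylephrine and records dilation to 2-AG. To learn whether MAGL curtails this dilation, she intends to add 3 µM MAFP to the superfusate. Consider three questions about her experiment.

**1. Her MAFP concentration is 100 times the level above which it may relax these arteries unaided. Why does that matter when measuring diameter?**

Dilation is measured against existing constriction, just as relaxation on a wire is measured against existing tension. If MAFP widens the vessel, she may credit that change to preserved 2-AG, or have little constriction left to reverse. Narrowing the vessel again with phenylephrine would only hide the drug's action.

**2. What should she do instead?**

She should start with 30 nM MAFP and, in separate vessels, 300 nM JZL184, allowing 40 minutes before 2-AG. These covalent inhibitors progressively inactivate the enzyme even when dilute.

Her most important step is to watch constricted vessels in inhibitor alone and in vehicle for the length of an entire curve, lowering the concentration if the inhibitor causes widening. The suggested limits rest on sparse evidence from wire-mounted vessels, so she must check them under pressure.

She can then apply cumulative 2-AG from 1 nM to 10 µM. Percentage dilation is 100 × (current diameter − constricted diameter)/(baseline diameter − constricted diameter). She should compare pEC50 values for curves that level off and areas under the curves for those that do not.

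**3. How can she tell whether the outcome reflects MAGL?**

Both drugs should enhance the response, as MAFP alone is too unselective to identify the enzyme. Neither should enhance dilation to anandamide. To confirm sensory nerve TRPV1 involvement, she can use 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout, expecting little response to remain.

If there is no enhancement, she should incubate longer or confirm inhibition before adding more drug. For confirmation, she can give arterial homogenate 1 µM deuterated 2-AG for 20 minutes and measure labelled 2-AG plus 1-AG by mass spectrometry. Little should survive unless hydrolysis is inhibited.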